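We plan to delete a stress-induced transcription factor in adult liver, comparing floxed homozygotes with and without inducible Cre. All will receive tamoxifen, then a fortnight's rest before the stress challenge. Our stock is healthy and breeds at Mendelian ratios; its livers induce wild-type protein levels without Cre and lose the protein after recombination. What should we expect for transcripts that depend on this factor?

Tamoxifen is the usual concern, but both groups receive it equally.

Your reference animals do carry an engineered gene, which can conceal an effect if the engineering has already done the deletion's job. That is the reported fault of the Atf4 floxed allele MGI:4360510: its cassette disrupts the first splice donor, leaving Cre-negative homozygotes deficient.

Such masking requires controls that are short of protein. Yours match true wild types in the relevant tissue after induction, which is the comparison that settles it.

Expect dependent transcripts to rise in Cre-negative mice and to rise less, or not at all, after deletion. Use the usual littermate design, with no further allele testing.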